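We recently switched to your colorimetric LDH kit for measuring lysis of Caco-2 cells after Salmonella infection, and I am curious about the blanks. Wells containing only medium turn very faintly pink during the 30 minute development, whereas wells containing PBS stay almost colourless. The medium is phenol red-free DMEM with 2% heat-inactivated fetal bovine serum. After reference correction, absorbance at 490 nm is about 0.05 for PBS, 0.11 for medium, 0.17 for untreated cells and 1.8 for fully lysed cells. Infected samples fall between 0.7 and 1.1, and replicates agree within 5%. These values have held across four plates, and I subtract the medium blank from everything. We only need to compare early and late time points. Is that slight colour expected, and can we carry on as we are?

Yes, that faint pink is expected, and you can carry on as you are. Serum contains a little LDH, some of which survives heat inactivation, so medium develops slightly more colour than PBS. Your blank is low and stable, and medium is the right one to subtract.

To compare time points, calculate percentage cytotoxicity as 100 × (infected − untreated) / (fully lysed − untreated). Your readings give roughly 33 to 57%, comfortably between the controls. Use untreated and fully lysed wells from each time point, since cell number and spontaneous release can change, and keep the serum lot and 30 minute development the same throughout.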